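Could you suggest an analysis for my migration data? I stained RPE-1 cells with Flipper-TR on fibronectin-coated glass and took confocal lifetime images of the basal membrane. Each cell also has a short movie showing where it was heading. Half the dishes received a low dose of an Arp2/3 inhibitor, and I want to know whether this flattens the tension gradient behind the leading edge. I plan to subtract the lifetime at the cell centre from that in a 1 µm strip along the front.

A basal confocal section captures adhered membrane under the cell, but at the outline it also captures free membrane, which reads about 0.25 ns higher on glass. This probably explains the high-lifetime rim, 1–2 µm wide, that appears even without protrusion. Your strip sits inside it. Since the real gradient totals only about 0.2 ns, treated cells could lose theirs and still appear to have one.

I would measure the long decline behind the rim instead.

1. Mark protruding and retracting sectors from your movies.
2. Average lifetime in 0.5 µm bins of distance d from the nearest edge.
3. Find where the pooled rear profile flattens, starting with 2–3 µm, and discard that width at the front too.
4. Fit τ(d) = a − G·d to each front from there to 10–12 µm, or less if pooled profiles flatten earlier. Use one window for both groups.

Compare G between treatments, expecting roughly 0.01–0.02 ns/µm in persistent controls. These windows have not been benchmarked, so confirm that rear slopes are near zero and that cutting 1 µm further inward barely changes G.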